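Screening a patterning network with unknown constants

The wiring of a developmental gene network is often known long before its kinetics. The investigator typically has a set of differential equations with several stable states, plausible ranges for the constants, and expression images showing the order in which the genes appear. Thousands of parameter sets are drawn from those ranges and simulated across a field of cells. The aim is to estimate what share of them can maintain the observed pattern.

Most people first switch on the pattern genes in their proper cells and set every other variable to zero. This looks neutral, but it removes regulators that the tissue has already made. As they recover, an activator may outrun its opposing repressor and drive cells into the wrong stable state. The estimated share can drop severalfold. Adding a little noise to the zeros will not expose the problem, since the regulators are still nearly absent.

Instead, construct a starting state for each parameter set individually. The second and third steps matter most.

1. Read from the images which species precede the pattern. In segment polarity, these include ci, ptc and the proteins CI, CN and PTC. Omit anything truly absent or whose induction is being examined.
2. Reduce the model to those species in one cell, with later inputs such as EN and HH at zero. Equate their derivatives to zero and use a root finder, trying several guesses to detect multiple solutions. Integration is unreliable if the subnetwork oscillates.
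3. Enter the solution everywhere except where a pattern gene represses the background. In the fly, only the en cells keep zeros.
4. Set each pattern gene and its protein to the scaled maximum of 1 in its own cells, and leave the remaining species at zero.
5. If desired, bring the secreted signal's pools to their transport and decay steady state with the source fixed. This is a minor refinement.

Then distinguish sets that cannot hold the pattern from those that merely miss it. At steady state, a self-activating signal must exceed its half-maximal constant in the source cell and remain below it in the neighbor, imports included. The signal reaching the responding cell must exceed its activation constant, and the repressor must exceed its repression constant wherever its target should be silent. Many failures among sets meeting these conditions point to the initial state.

Publish the fractions for both starts on the same sets. The difference depends on the equations and ranges, and an equilibrated background is an approximation that also makes the target easier to reach.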